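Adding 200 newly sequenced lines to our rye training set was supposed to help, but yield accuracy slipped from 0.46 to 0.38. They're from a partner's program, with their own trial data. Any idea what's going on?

My best bet is that the partner's yields aren't comparable with yours, so the model is reading trial differences as genetics. Fit trial and source effects, connect the programs through shared checks, and weight line means by their precision. Also ask what they measured, since rye yields from inbreds and from testcrosses, or from different testers, can behave as different traits.

Next is a genotype mismatch. Confirm the same reference version, strand and counted allele, then keep markers well called in both sets, ideally calling them together from the reads. Any lines genotyped by both programs should match almost perfectly.

Third, their germplasm or environments may be too different for marker effects to transfer. In that case, treat yield in each program as two correlated traits, so the model borrows only what is useful.

To separate these, first score both models on identical folds of your own lines, with partner lines only in training, over about 20 repeats. A drop of 0.08 could be split noise or a changed test set. If it persists, center yields within source, and recovery points to trial effects. Then compare allele frequencies between sets, where flipped markers fall along the opposite diagonal, and run a PCA after fixing those to judge relatedness.

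Until the combined model wins, select with your original one, and consider growing 20 to 30 of their lines in your next trials.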